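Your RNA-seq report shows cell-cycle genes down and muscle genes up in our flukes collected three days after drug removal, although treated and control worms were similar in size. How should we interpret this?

The likeliest reading is that the treated flukes still have fewer dividing cells three days after drug removal. Bulk RNA-seq measures relative abundance, so losing stem or germline cells lowers cell-cycle transcripts and makes muscle take a larger share without any muscle growth. Similar size fits this, because size can hide a shortage of dividing cells. If you gave juvenile Fasciola high-dose hydroxyurea (around 25 mM for a week), growth can resume by this point while division stays low, so expect stem cell transcripts to stay low too. Whether those cells die or recover later is uncertain.

The next possibility is that the cells survive but remain arrested. A real muscle response, through repair or altered differentiation, is less likely, though more plausible if the drug affects contraction.

The quickest check uses the existing counts. If gut, tegument and neural markers rise along with muscle, a change in composition is the best explanation, whereas muscle rising alone suggests a specific response. If stem and germline markers such as nanos fall with the cell-cycle genes, that favours cell loss. In adults, check vitelline and eggshell genes too, since shrinking reproductive organs can dominate the result.

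To settle it, combine an EdU pulse with in situ staining for a stem cell marker at drug removal and three and seven days later, with matched controls. Fewer marked cells indicates depletion, normal numbers without EdU indicates arrest, and returning EdU shows recovery. If you need a recovery group, pilot lower doses or shorter exposures and confirm that labelling returns. For now, I'd report reduced proliferation-associated expression after washout, without claiming muscle growth or permanent damage.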